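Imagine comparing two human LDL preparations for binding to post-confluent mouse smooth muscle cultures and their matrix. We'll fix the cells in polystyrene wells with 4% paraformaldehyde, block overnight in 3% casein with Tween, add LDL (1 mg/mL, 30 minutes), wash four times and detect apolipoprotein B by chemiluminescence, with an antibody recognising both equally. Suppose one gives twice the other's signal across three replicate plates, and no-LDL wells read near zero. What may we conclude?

We may conclude that, under these conditions, one preparation binds more to the fixed smooth muscle cultures and their matrix, leaving about twice as much apolipoprotein B after washing, provided we are reading within the assay's linear range.

The preparations were applied at the same concentration for the same time, and the antibody recognises them equally, so the difference in light reflects a difference in retained LDL. Each particle carries one molecule of apolipoprotein B, which makes it a sensible measure of particle number. The near-zero wells without LDL show that the antibody and the cultures contribute little signal themselves, and agreement across three plates makes a handling accident unlikely.

We might wonder whether the LDL is sticking to the polystyrene, since it does adsorb to bare plastic and the no-LDL wells would not reveal this. But to produce the whole difference, plastic would have to supply at least half the stronger signal and strongly favour that preparation. There is little opportunity for that here. A post-confluent culture covers the well floor with cells and matrix, while the walls and any gaps have been exposed first to culture medium and then overnight to 3% casein with Tween, which is a thorough block. The LDL has only 30 minutes to find remaining sites, and four washes remove loosely held material. Whatever sticks should be a small part of the total. Moreover, a background shared by both preparations would pull their ratio towards one. If it added 10 units to true signals of 200 and 100, we would read a ratio of about 1.9.

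We can therefore report a roughly twofold difference between these two preparations in binding to the cell layer and its matrix, measured at 1 mg/mL.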